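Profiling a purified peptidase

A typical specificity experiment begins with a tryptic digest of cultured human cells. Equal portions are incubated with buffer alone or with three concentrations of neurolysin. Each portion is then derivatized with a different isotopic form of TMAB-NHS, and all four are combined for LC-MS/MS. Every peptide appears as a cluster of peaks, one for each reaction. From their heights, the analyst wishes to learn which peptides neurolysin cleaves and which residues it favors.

A diminished peak does not by itself establish cleavage. Contaminants in individual tag preparations can iodinate Tyr and His or cyanylate Cys, moving signal away from the expected mass. If f is the fraction diverted, then:

Observed ratio = true ratio × (1 − f_enzyme) / (1 − f_control).

Diverting a quarter of an uncleaved peptide in the enzyme channel alone would thus make it resemble a weak substrate.

1. Search for monoiodinated (+125.897 Da) and diiodinated (+251.793 Da) Tyr and His, and cyanylated Cys (+24.995 Da).
2. Discard all peptides containing these residues, often about half the library, regardless of their apparent behavior. Deleting only modified matches leaves the depleted parents in the data.
3. Score the remainder as 1 − enzyme/control intensity. Good substrates reach 60% at the highest concentration, and weak ones reach 20–60%. Require a dose trend that survives exchanging tags.
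4. Describe Cys, Tyr and His preferences as untested.

Not every batch is known to be affected. Restore the discarded peptides only if identical untreated portions, labeled with each tag, show matching intensities and negligible side products.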